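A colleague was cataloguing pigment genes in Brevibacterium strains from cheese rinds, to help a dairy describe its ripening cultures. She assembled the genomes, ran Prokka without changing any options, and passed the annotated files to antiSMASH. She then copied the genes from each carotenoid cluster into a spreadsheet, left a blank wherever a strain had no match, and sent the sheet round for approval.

**Review:** The blanks cannot yet be read as absences. Unless told otherwise, Prokka removes coding sequences that overlap predicted RNAs, even a shaky tRNA on the opposite strand, and antiSMASH will not put them back. A strain could thus seem to lack a pigment enzyme that its DNA encodes. Please rerun every strain from its plain nucleotide FASTA with `--genefinding-tool prodigal`, so that antiSMASH makes its own gene calls. Refill the sheet from those, check the remaining blanks with tblastn, and add the locus tags last, by position and strand.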